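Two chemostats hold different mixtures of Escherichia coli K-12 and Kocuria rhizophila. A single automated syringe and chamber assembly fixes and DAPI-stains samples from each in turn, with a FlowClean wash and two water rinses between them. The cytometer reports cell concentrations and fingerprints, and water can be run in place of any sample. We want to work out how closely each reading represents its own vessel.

Each sample inherits leftover cells and, probably, leftover cleaner. If a fraction f carries over from concentration C, a following blank reads B = fC, so percent carryover is 100B/C.

Stronger cleaner does not reliably reduce f: neat FlowClean performs much like water. Any chemical residue, however, scales with strength, and both 10% and neat solutions can distort fingerprints. Hence use one part FlowClean to 99 parts ultrapure water, retaining both rinses. Expect f around 0.01–0.04, far above 0.001. Since support is limited, measure f yourself and confirm patterns against manual staining.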